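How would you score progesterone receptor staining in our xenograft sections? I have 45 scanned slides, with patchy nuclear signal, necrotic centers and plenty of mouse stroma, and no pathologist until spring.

I'd use QuPath, which is free, to score viable tumor cells only, reporting percent positive nuclei and an H-score. Assuming DAB staining, I'd work like this:

1. Blind the filenames, set the image type to H-DAB and estimate stain vectors on a representative slide.
2. Outline all viable tumor, excluding necrosis, folds and cut edges. With patchy staining, selected fields will bias the result.
3. Run cell detection on optical density sum, so dark brown nuclei aren't missed.
4. Train an object classifier to separate tumor from stroma on six to eight varied slides. Use shape and neighborhood features rather than DAB, or it may discard negative tumor cells.
5. Start with mean nuclear DAB thresholds of 0.2, 0.4 and 0.6, adjust against your controls, then lock them and batch all 45.
6. Calculate the H-score as percent weak, plus twice percent moderate, plus three times percent strong, treating each animal as one replicate.
7. Inspect every overlay, and hand count a few hundred cells on about ten slides to check agreement.

If stroma defeats the classifier, outline tumor nests manually, guided by human-specific Ku80 or mitochondrial staining on an adjacent section. If your primary antibody is mouse, check a no-primary control for background. Save the project so the pathologist can review a subset in spring.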